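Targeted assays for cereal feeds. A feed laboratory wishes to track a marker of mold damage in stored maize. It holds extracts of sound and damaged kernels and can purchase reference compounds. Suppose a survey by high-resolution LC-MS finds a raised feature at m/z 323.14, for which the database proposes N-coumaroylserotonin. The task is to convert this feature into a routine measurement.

A database name needs checking before it determines a transition. In small-scale lager from barley heavily inoculated with Fusarium culmorum, the apparent N-coumaroylserotonin is an isomer that elutes separately and yields m/z 131.05 instead of 147.04, so the standard's transition could miss it. Maize may behave differently. Acquire MS/MS of the extract with and without spiked standard, and compare retention and acyl ion. For a separate peak yielding 131.05, withhold the name and try 323.1 → 131.05, testing its sensitivity and selectivity on sound and damaged kernels. For a peak matching in both respects, develop the assay on the standard.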